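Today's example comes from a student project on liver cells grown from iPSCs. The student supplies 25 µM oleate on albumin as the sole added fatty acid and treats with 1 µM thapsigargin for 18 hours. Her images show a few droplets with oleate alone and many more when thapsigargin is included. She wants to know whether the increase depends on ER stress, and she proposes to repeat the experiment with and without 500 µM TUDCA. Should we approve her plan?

Yes, we should. Recall when this sort of test goes wrong. People load cells with palmitate, around 200 µM, to get the biggest possible signal. Much of the lipid then forms without the stressor, and chaperone rescue can vanish altogether. Those people need a palmitate series before they can interpret a negative.

Now look at her medium. She adds no palmitate, just a modest amount of oleate, and thapsigargin clearly raises lipid above that background. There is no heavy load to reduce, so she can go straight to the ordinary comparison.

She sets up oleate with and without thapsigargin, each with and without TUDCA pretreatment. She includes the usual controls of albumin carrier, TUDCA alone and thapsigargin alone, and runs everything in triplicate. The oleate stays in her main comparison because the cells need some fat to store.

At 18 hours she measures lipid per cell. Let's write F for oleate alone, S for oleate with thapsigargin, and R for the same treatment after TUDCA. She divides S minus R by S minus F. An answer near one means the increase was almost entirely prevented, and an answer near zero means it was untouched.

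Then come the routine checks. Are the nuclear counts steady? Does TUDCA lower lipid even without thapsigargin? And did it actually ease the stress? For that last question she harvests parallel wells at about 4 hours for CHOP and spliced XBP1, because by morning those transcripts may have faded. If neither the markers nor the lipid move, she has learned little about dependence.

Finally, she repeats the work on independent cultures. If markers and lipid both fall, she has support for an ER stress contribution under her conditions, with the usual caution that TUDCA does other things too. Her plan can go ahead as proposed.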